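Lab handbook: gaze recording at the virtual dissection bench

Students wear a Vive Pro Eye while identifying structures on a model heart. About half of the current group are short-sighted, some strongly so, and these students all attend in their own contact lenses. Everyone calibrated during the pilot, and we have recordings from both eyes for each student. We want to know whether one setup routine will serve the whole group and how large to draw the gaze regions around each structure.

These recordings are made by lighting the eyes with infrared and imaging them from inside the headset. Glasses can interfere by pushing the lower rubber flaps over the illuminators or by fogging, which is why their wearers need the flaps folded down and the headset warmed. Our short-sighted students wear contacts, so there are no frames to catch the rubber and no spectacle lenses to mist. Expect them to track about as well as their classmates, and use the ordinary routine for everyone.

1. Fit the headset snugly and confirm that the view is clear. A stable fit limits slipping during the task.
2. Run the standard calibration with any contacts left in. Students need to see the targets under the same conditions as the heart.
3. Show head-fixed targets covering the positions and depths of the structures. A passed calibration does not tell you how large the errors are, and they tend to grow away from the center.
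4. Drop the first half second at each target and keep the following second. This gives the eyes time to arrive and settle.
5. For each sample, calculate the angle between the gaze vector and the eye-to-target vector. Report its mean as accuracy and its standard deviation as precision, since both offset and scatter can put gaze on the wrong structure.
6. Count identical consecutive samples and examine each eye separately. Some software repeats its last value during tracking loss, and combined gaze can conceal one bad eye.
7. Size the regions from the errors measured across the group, and refit anyone whose errors would confuse neighboring structures. Errors of around a degree are typical, but your own measurements should decide.

Short-sightedness alone calls for no separate procedure or extra recruitment in this group.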